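Why should supplying more of something useful reduce the yield? When bacteria deliver a gene-editing plasmid by mating, extra donors ought to reach more recipients. But ordinary vectors omit the natural gene that blocks repeat mating, and recipients can die from the repeated contact, leaving fewer edited cells. Counting attempts misleads whenever their frequency changes what each achieves.

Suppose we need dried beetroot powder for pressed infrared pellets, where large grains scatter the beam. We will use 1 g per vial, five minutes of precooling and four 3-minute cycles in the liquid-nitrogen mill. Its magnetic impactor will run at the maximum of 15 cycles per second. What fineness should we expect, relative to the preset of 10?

Blows stand in for matings, and small particles for edited cells. Half as many blows again may deliver a worse powder, whose sloping spectral baselines we might blame on the press. The resemblance is only one of pattern. Hurried strokes may be incomplete, but that is unproven, and the mill has no counterpart to restoring the missing gene.

Be prepared for particles roughly double the size at 15, a penalty that prolonged milling doesn't remove. As this is known for just one root and instrument, set the program as follows.

1. Mill equal loads at 8, 10, 12 and 15 per second, with the planned timing.
2. Compare surface-weighted mean diameters by laser diffraction, checking the 90th percentile for coarse grains.
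3. Verify the best rate and those beside it on new loads.
4. At that rate, try cycles of one to five minutes, and keep the shortest that reaches the size plateau.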